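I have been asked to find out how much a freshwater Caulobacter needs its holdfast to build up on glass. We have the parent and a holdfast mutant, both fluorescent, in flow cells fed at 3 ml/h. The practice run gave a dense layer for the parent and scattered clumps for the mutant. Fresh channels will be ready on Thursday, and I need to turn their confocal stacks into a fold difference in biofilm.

Normally I would image at the feeding rate, but such gentle flow leaves loose cells behind, and counting them could make a severe defect look partial. I will raise the flow on a spare parent channel until drifting cells disappear and biomass levels off without tearing. Then I will flush every channel at that rate, for the same time, with medium at growth temperature. Imaging the same fields before and after gives the retained fraction. Finally, I will stain with SYTO 9 and propidium iodide. Only clumps that stay and appear alive count as biofilm.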